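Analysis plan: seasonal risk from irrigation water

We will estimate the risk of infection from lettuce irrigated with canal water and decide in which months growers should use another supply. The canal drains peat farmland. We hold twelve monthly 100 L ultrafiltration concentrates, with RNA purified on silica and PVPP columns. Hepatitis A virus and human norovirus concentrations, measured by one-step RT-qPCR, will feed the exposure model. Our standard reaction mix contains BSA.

Peat drainage carries humic substances that concentrate with the viruses and can persist through both cleanups. BSA alone may leave reactions so inhibited that high-runoff months appear safest.

1. Our starting mix will contain **T4 gene 32 protein (gp32) at 25 ng/µL** and non-acetylated BSA at 400 ng/µL, for samples and standards alike. The gp32 probably supports reverse transcription and may raise estimates by one or two orders of magnitude.

2. Because that benefit is weakly established and inconsistent across laboratories, we will verify it first. Our most inhibitory extracts and clean water will receive target RNA and be run in triplicate on one plate with neither protein, each alone, and both. We will adopt the formulation with the fewest failures and least delay.

3. Every sample will be checked with each virus's own assay, since surrogates can understate inhibition. Spiked extracts lagging water by over two cycles, after accounting for native target, will be diluted or repurified and retested.

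4. Persistently inhibited negatives will be classed as inconclusive and will never enter the risk model as zeros.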